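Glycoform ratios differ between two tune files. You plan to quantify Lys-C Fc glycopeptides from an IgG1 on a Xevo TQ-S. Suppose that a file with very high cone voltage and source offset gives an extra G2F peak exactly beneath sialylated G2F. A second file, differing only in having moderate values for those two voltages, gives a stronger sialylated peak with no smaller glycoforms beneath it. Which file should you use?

Use the second file. The extra peak is an in-source fragment, and lowering cone voltage and offset removes it.

Desolvation temperature, gas flow and capillary voltage need attention when fragments persist through cone tuning, as they can with this glycopeptide. Here, changing the two voltages alone eliminates them, so the usual remedy is right.

Document this with F = D/(D + P), using the G2F area D and the parent area P at the sialylated peak's retention time. Leave heat, gas and capillary voltage alone, and run your samples.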